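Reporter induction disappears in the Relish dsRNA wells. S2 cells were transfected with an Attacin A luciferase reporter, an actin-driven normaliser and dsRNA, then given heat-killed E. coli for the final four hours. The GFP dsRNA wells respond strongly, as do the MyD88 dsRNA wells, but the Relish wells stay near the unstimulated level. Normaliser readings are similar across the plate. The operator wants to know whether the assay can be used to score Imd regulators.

This pattern arises when peptidoglycan from E. coli activates PGRP-LC, which signals through Imd and Kenny to Relish. Removing Relish leaves the Attacin A promoter without its main activator.

Relish dependence can mislead in a different assay, where Spätzle induces a Drosomycin reporter in S2 cells. That Toll response can require both Dorsal and Relish while surviving knockdown of upstream Imd components. Results differ among labs, so anyone running that assay should check it by silencing Relish, Dorsal, MyD88 and Imd separately.

This plate measures Attacin A after exposure to E. coli, which is a standard Imd readout. Accept the usual interpretation, keep Relish as a blocking control and go ahead with scoring.

Divide reporter by normaliser to obtain R for each well, then calculate percent activity as 100 × R(knockdown) / R(induced GFP). The unstimulated GFP wells mark complete loss of induction. Confirm candidates in infected and uninfected flies using several target genes, since one knockdown can move Attacin A and Diptericin in opposite directions.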